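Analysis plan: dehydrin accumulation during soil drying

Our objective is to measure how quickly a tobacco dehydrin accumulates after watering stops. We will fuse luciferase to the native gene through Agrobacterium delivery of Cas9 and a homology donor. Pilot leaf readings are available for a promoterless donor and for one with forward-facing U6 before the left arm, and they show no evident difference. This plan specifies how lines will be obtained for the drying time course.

Donor selection will remain open, because the time course requires stable knock-ins and a promoterless donor may supply none. The pilot will be reported as a null for left-end forward U6 only. It cannot exclude a severalfold benefit from the opposite placement.

We will therefore add a matched donor with U6 outside the right arm, directed backward, before considering other promoter classes. All three modules will have flanking guide sites and an in-frame, intron-containing reporter. Nuclease and guides will be held constant.

The selection statistic will be activity two days after infiltration divided by promoterless activity, from a minimum of three independent experiments. The highest-ranking donor will advance. We will not presume that the right end wins, since its generality is uncertain, or attribute a gain to transcription without an inactive-promoter control.

Regeneration will follow n = ln(0.05)/ln(1−p), giving roughly 100 plants for a 95% chance of at least one event at an assumed 3%. Lines will enter the drying experiment only after both junctions are sequenced from outside the arms and full-length insertion and segregation are confirmed.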